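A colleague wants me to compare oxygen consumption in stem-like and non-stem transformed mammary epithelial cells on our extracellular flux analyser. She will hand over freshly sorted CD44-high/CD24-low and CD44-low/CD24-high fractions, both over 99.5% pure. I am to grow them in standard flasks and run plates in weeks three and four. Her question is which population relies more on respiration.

Each well reports an average, so my cultures must stay distinct. In flasks, mammosphere medium risks killing her non-stem cells while the stem-like ones produce epithelial descendants within a fortnight. I'll instead feed both attached cultures DMEM:F12 (1:1) supplemented with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. That should buy about a month of stable phenotypes. Findings elsewhere are inconsistent, so I'll check morphology and CD44/CD24 against unsorted cells weekly and before each run.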